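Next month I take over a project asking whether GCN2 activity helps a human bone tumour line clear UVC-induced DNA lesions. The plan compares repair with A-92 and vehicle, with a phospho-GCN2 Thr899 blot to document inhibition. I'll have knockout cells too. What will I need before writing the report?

My repair conclusion depends on the dose. In irradiated U2OS cells, A-92 stops the phospho-eIF2α increase with Thr899 mostly intact, so our planned blot could hide successful inhibition. Other groups' results are mixed, so I'll titrate against both sites, with and without UVC, including the knockout.

If ours separate, I can write "A-92 blocked the GCN2-dependent eIF2α response." Claiming that GCN2 was completely inactive, or that residual activity explains Thr899, would overreach. I'll first measure repair at the lowest dose that blocks the response without raising phospho-eIF2α in unirradiated cells.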